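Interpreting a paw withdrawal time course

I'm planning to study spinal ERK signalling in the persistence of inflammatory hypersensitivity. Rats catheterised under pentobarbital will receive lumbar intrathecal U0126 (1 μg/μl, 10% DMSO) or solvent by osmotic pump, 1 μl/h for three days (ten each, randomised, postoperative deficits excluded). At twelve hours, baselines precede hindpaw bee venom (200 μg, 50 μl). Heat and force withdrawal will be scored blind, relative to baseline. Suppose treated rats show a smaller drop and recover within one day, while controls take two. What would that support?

It would support a contribution of spinal MEK–ERK signalling to bee venom hypersensitivity, with inhibition making the heat and mechanical hypersensitivity both weaker and shorter-lived.

U0126 inhibits MEK, the kinase that activates ERK. Delivering about 24 μg a day into the lumbar intrathecal space favours an action on the cord and nearby roots, and is a very small dose to act systemically on the inflamed paw. The pump runs for about sixty hours after the venom, so treatment covers recovery in both groups. Randomisation, blind scoring and exclusion of rats with postoperative deficits make bias or catheter injury unlikely explanations.

One might wonder whether the infusion itself changes normal sensation or the ability to withdraw. Both groups receive the same 10% DMSO at the same rate, so the solvent alone cannot account for their difference. The baselines are also taken twelve hours into the infusion, so a steady effect of U0126 on normal reflexes would already be included in each rat's reference value, and would be visible as a difference between the groups' raw baselines. To mimic your result, numbness or weakness would have to emerge only after those measurements. That is unlikely, particularly as dorsal horn ERK is recruited mainly by intense or sustained noxious input and has little role in brief, normal withdrawal reflexes. You can reasonably read the smaller drop as reduced hypersensitivity.

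Compare the groups using the treatment-by-time interaction in a repeated-measures model, separately for heat latency and force threshold, and present the baselines alongside. Because the inhibitor is present from before the venom, the conclusion applies to the episode as a whole, with onset and maintenance taken together: continuous spinal MEK inhibition reduced the hypersensitivity and shortened it from about two days to one.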